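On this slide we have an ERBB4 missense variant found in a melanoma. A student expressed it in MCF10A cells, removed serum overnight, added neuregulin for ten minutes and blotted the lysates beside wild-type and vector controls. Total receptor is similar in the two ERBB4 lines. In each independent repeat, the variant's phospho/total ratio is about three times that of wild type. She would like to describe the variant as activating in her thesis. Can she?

The standard approach is to read the answer straight off this blot, and its weakness is that a short pulse after overnight starvation can leave an activating variant looking ordinary. Had her lanes matched, she would need to blot again after eight days without EGF, keeping the serum, with and without neuregulin throughout. But look at her ratios. The variant exceeds wild type every time, with comparable amounts of receptor, so the assay has plainly detected it. She can take the usual reading and call it activating, stating the cells and stimulation conditions she used.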